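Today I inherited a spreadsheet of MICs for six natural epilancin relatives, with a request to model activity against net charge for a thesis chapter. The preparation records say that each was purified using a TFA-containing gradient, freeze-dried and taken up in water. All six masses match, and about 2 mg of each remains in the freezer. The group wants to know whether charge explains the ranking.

Before fitting anything, I need to know that these MICs reflect the peptides' structures. All six were tested as trifluoroacetate salts, a form that makes epilancin 15X look considerably weaker. The more basic peptides probably carry more counterion, so the artifact could track my predictor. I could argue that micromolar trifluoroacetate does nothing to bacteria, but that ignores its effect on the peptide. Nor can I adjust the spreadsheet, because there is no established correction factor.

So the model must wait for new measurements. I will put each peptide through three rounds of freeze-drying from 2 mM HCl. For two equivalents per round, the volume in mL equals µmol of peptide multiplied by its number of basic groups. Sterile water goes in only after the last drying, followed by a fresh concentration measurement. That will take four or five days, and ion chromatography will tell me whether removal succeeded.

I cannot assume every relative benefits, so I will keep untreated portions for replicated, equimolar comparisons. Only the chloride salt MICs will enter the regression.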